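Conditional knockouts are built to keep a gene working until the enzyme Cre removes it. In one mouse Atf4 allele, however, the engineering itself spoils splicing. Homozygotes lack the protein with or without Cre, and their likeness falsely suggests that the gene is dispensable.

An equally misleading tie arises in bacterial promoter tests. The empty reporter can exceed a fragment's real background, for reasons not established, so a weak promoter scores no higher. Although no common mechanism is implied, neither control is a true zero.

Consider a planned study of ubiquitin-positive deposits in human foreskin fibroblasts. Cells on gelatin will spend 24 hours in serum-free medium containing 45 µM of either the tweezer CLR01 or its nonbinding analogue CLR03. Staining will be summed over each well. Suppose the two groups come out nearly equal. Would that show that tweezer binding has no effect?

With no undosed group, equality cannot distinguish two inactive treatments from two active ones. Like the engineered allele or empty reporter, CLR03 may already have shifted the baseline. CLR01 wells could hold fewer deposits per cell, and CLR03 wells fewer cells, concealing a real benefit.

The result would therefore be inconclusive. Losing the binding arms does not make CLR03 harmless: under these conditions it depresses MTT viability beyond about 16.7 µM, which CLR01 does not do even at 50 µM. Because the onset is poorly defined, measure each compound's tolerated range by MTT and nuclear counts, taking 90% of vehicle as the limit. Compare equal doses inside both ranges, such as 5 and 15 µM, and test 45 µM CLR01 against vehicle with a parallel viability measurement.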